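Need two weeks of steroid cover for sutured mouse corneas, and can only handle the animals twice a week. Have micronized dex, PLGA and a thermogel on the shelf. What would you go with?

I'd suspend the micronized dex in the thermogel and inject it subconjunctivally at suturing. Provided it's the free base, slow dissolution gives sustained release without PLGA development work.

- Start with 5 µL at 10 mg/mL (50 µg), using a 30-gauge needle away from the sutures. Keep the gel and syringe cold, and pause before withdrawing.
- Plan to redose on day 7, unless a small pilot shows that one depot lasts.
- Include gel-only controls in separate mice, since dex reaches the fellow eye.
- At each handling, check weight, depot, sutures and cornea for ulceration or infection. Halve the dose if weight keeps falling.

If the gel clogs or irritates, inject plain suspension twice weekly at about 20 µg. PLGA microspheres are worthwhile only if you need a single injection.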